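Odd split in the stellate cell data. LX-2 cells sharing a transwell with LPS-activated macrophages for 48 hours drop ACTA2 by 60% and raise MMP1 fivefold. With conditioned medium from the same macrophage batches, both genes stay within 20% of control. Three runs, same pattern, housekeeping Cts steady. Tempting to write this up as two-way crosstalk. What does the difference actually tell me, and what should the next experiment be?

It tells you that your transferred medium doesn't reproduce the transwell exposure, which falls short of showing crosstalk. I'd consider these explanations, in order:

- The dose or timing differs. Transwells supply cytokines continuously, while collected medium may be diluted, depleted or miss the early TNF and IL-1β burst. If you washed off the LPS at 24 hours before collecting, you may have discarded that burst, so measure both cytokines before and after the wash.
- The mediator is unstable or lost during freezing or filtering.
- LPS exposure differs between the setups, and LX-2 cells can respond directly.
- LX-2 signals really do change what the macrophages secrete.

Next, run the transwell alongside fresh, unfiltered medium transferred from macrophages alone and from a parallel co-culture. Match cell numbers, volumes, LPS and time since activation, and transfer every 12 hours for 48 hours. Include your original medium, LPS alone and medium from LX-2 cells alone.

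If fresh macrophage medium works, one-way signalling is enough. If only co-culture medium works, crosstalk becomes plausible, and you can test it by priming macrophages with LX-2 medium, washing and collecting again. If neither works, a very short-lived mediator remains possible.

With spare wells, add IL-1Ra (about 1 µg/mL) and a TNF-neutralising antibody to the transwell, since those cytokines fit your gene pattern well. If early medium works, you can also test recombinant cytokines at its measured concentrations without LPS, checking that adding LPS back reproduces its effect. For now, I'd describe the effect as seen in co-culture but not reproduced by conditioned medium.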